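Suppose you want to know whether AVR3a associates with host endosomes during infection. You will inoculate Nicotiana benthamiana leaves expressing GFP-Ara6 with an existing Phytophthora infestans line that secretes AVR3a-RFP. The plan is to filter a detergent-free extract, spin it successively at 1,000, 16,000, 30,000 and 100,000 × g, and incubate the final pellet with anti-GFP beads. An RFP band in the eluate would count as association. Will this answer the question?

An eluate band requires effector that both sediments into the chosen pellet and comes down with Ara6. A crude blot tests only the first requirement. For the RXLR effectors Pi04314 and Avrblb1, the last two pellets both contain bait and effector, yet co-purification comes mainly from the 30,000 × g pellet, perhaps because these effectors occupy larger compartments such as late endosomes. If AVR3a behaves like them, your plan samples the poorer fraction and risks a false negative.

It follows that the fraction for AVR3a must be chosen from eluates. Clear the filtrate at 1,000 × g for 10 min and 16,000 × g for 40 min. Collect a pellet after 1 h at 30,000 × g, then another after 1 h at 100,000 × g. Capture each separately, and run eluates from equal tissue amounts on one gel, probing for RFP, GFP and an endoplasmic reticulum marker. Process an extracellular RFP fusion as the negative control.

Proceed with whichever fraction gives more AVR3a without the marker, or with both if they are similar.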